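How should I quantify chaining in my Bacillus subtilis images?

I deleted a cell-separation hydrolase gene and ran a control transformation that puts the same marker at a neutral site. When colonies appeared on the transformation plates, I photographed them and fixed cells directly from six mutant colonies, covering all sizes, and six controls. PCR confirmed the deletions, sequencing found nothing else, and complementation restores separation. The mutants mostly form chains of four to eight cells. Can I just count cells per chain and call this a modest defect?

Best answer: Yes, count them and compare with the controls.

A mild phenotype in this sort of mutant deserves suspicion when the strain has been restreaked or subcultured before anyone measures it. Chaining can weaken over a handful of transfers with no suppressor showing up in the sequence, and you then need early isolates to compare with their descendants. But you fixed cells straight from the transformation plates, small colonies included. There were no transfers during which the defect could fade, so the ordinary analysis answers your question.

1. Code the image files so that you score them without knowing the genotype.

2. Choose fields by a fixed rule, and use the same definition of a cell boundary throughout. A wall stain helps if the septa are hard to see.

3. Count the cells in every chain, treating a single cell as a chain of one. Tally unresolvable clumps separately, and follow chains that run out of the field so that you do not lose the long ones.

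4. Plot the distribution for each colony. Give the median, the upper end of the range, and the fraction of cells in chains above a stated length.

5. Compare mutant and control using colonies as the replicates, which gives you six per group. The control matters because B. subtilis makes some chains normally.

6. Report the size of the difference with a confidence interval, together with your sequencing and complementation results.

If the counts bear out your impression, call it a modest separation defect under those plate conditions, and say in the methods that the cells came from primary transformant colonies. Like any colony measurement, yours cannot show what happened during the first divisions after the gene was lost. It is still the earliest material an ordinary deletion provides, and you have no reason to rebuild anything.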